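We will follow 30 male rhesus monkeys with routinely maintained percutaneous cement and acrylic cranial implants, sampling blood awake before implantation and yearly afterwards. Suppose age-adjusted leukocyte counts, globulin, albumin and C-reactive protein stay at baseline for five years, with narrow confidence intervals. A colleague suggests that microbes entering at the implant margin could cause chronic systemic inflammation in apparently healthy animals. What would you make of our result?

The proposed route is real, since a percutaneous margin is commonly colonised and can become locally inflamed. The question is whether enough inflammatory signal reaches the circulation to produce a sustained response. C-reactive protein reflects cytokine action on the liver, chiefly by interleukin-6, and albumin falls when that stimulation persists. Globulin rises with prolonged antibody and acute-phase protein production, while leukocyte counts reflect marrow output and redistribution. Appreciable chronic inflammation should move at least some of these.

Masking would require several coincidences. Excitement at the first awake sampling could inflate baseline leukocytes and conceal a later rise, but would not similarly raise C-reactive protein or globulin. Mild dehydration could hide falling albumin, but would exaggerate a rise in globulin. Neither plausibly holds all four steady, and the narrow intervals leave little room for a substantial average shift.

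Yearly sampling could miss brief flares, because C-reactive protein falls within days of resolution. However, the suggestion concerns a chronic state, which should be present at many of the roughly 150 follow-up samplings, and globulin retains a signal for weeks. Conversely, if microbes were contained at the margin, stable blood values are exactly what would be expected.

The result is therefore good evidence that these implants, under this maintenance routine, do not cause appreciable chronic systemic inflammation over five years. Local colonisation, transient episodes and an occasional individual infection remain compatible with it, but the colleague's proposed systemic effect is not supported in this cohort.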